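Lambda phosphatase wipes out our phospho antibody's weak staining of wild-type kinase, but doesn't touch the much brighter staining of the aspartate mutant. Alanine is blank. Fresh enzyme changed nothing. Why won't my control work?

Your control is working. Aspartate has no phosphate for lambda to remove, so the antibody is almost certainly recognizing the mimic itself. The loss of wild-type staining shows that the enzyme is active, and the blank alanine mutant supports specificity for that site.

The brightness makes sense too, since every mutant molecule carries aspartate, while probably only a small fraction of wild type is phosphorylated. Higher expression could add to the difference.

For the next run, I'd do the following:

1. Keep wild type with and without phosphatase as your specificity control, with alanine as the negative. Give the untreated sample the same buffer and incubation.
2. Co-stain for the tag or total kinase, to compare expression and confirm that the alanine protein is present.
3. If you need direct confirmation, blot unphosphorylated recombinant wild-type and aspartate proteins, or dot blot the matching peptides, with a phosphorylated positive control. Binding to the aspartate version but not unmodified wild type settles it. Treat bacterially expressed kinase with lambda first, because it can autophosphorylate.

There's no need for more enzyme or longer incubations. Just don't report the mutant's staining as phosphorylation or activity. To find out whether it is more active, measure phosphorylation of a substrate, with a kinase-dead version for comparison.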